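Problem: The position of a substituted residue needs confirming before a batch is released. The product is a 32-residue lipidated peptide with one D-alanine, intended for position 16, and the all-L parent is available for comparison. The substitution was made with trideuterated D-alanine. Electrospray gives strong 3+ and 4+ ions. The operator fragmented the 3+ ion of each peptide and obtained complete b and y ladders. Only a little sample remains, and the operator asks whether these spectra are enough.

Action: Use the existing spectra and read the position from the fragment masses.

Precursor charge becomes a concern when a D-residue has the same mass as its L counterpart. Its location must then be inferred from changes in fragment intensity, and a 3+ ion can give a full ladder while hiding a site that 4+ reveals. Here the D-alanine carries three deuterium atoms, so every fragment containing it is about 3.019 Da heavier. Any charge state that cleaves on both sides of the residue will locate it.

Match the b and y ions within 10 ppm, using monoisotopic peaks. Compare them with the parent, allowing a shift of 3.019 divided by the fragment charge. If the substitution is at position 16, b15 and y16 will be unshifted, while b16 and y17 will be shifted. Check that the longer fragments in each series retain the shift.

If that pattern holds, report the position as confirmed. The configuration rests on the building block's certificate, as usual. No further acquisition is needed.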